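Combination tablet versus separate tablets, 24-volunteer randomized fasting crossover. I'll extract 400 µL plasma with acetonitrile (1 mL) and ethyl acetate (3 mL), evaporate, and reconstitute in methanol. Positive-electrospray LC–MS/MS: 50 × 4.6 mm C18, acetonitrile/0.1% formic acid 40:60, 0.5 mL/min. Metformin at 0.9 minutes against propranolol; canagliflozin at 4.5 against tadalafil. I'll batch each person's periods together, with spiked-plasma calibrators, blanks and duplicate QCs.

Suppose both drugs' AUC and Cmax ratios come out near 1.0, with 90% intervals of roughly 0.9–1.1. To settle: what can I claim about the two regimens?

On its face, this is bioequivalence. For both drugs, the 90% intervals for AUC and Cmax sit comfortably inside the conventional limits of 0.80–1.25.

The assay feature that gives me pause is metformin's retention. This column holds roughly 0.5 mL of mobile phase, so at 0.5 mL/min a peak at 0.9 minutes is essentially unretained. It will emerge with salts and other polar material that survives extraction, which could suppress or enhance ionization. Propranolol is chemically different and may not track that effect. Canagliflozin is better retained, but could similarly meet residual lipids that tadalafil does not correct for.

To change my conclusion, though, the distortion would have to differ between regimens, and by just enough to hide a real difference in exposure. The calibrators are made in plasma, so they absorb the effect common to all plasma. If one volunteer's plasma makes metformin read 20% low, it should do so in both periods, and the factor cancels from that person's ratio. Both periods are fasted, involve the same two drugs and are run in the same batch, so neither meals nor batch differences separate them. Tablet excipients are unlikely to reach plasma in amounts that matter. Random day-to-day changes in plasma composition would mainly widen the intervals, which already include that noise and are still narrow.

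Matrix effects could therefore shift an individual's absolute concentrations somewhat, but they are not a credible explanation for ratios near 1.0.

The straightforward reading holds. Provided the batches meet their QC criteria, I can claim that the combination tablet is bioequivalent to the separate tablets taken together, at the doses tested under fasting conditions, with equivalent peak and total exposure to both metformin and canagliflozin.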